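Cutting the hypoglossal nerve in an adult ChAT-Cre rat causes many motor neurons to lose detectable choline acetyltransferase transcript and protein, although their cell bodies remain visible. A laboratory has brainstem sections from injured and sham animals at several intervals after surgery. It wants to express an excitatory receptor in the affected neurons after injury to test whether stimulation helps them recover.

Injury lowers ChAT transcription, but existing Cre disappears only as it degrades, and faint transcription might replenish it. A Cre-dependent virus needs only sufficient Cre, so writing off ChAT-negative neurons is premature. Retention here is unproven and must be measured. At each candidate injection time, stain Cre with ChAT protein and separately with its transcript. Divide ChAT-negative Cre cells by all Cre cells per rat. A ratio above sham values, with Cre counts preserved, indicates an opening. Deliver the receptor then in a fast vector. If Cre is gone, inject earlier.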